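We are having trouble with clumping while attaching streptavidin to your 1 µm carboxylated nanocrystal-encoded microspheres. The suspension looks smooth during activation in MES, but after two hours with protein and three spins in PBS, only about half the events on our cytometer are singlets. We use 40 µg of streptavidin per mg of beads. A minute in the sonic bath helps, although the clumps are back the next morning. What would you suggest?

The likeliest cause is that the coated beads are poorly stabilized in plain PBS. Coupling removes some surface charge, salt screens the rest, and pelleting presses the beads together. Clumps that disperse and return fit this better than covalent bridging.

For the next batch, I would make these changes:

- Block and add surfactant. After coupling, quench with 50 mM Tris or ethanolamine at about pH 8 for 30 minutes. Wash and store with 0.05% Tween 20 and 0.1 to 1% biotin-free BSA.
- Spin gently. Use the lowest speed that recovers the beads, starting around 3,000 to 5,000 g for five minutes, and disperse each pellet in a small volume before topping up.
- Limit bridging. Your 40 µg/mg is only a modest excess over a monolayer, so compare it with 100 µg/mg. Wash out the EDC, then add the beads to the protein while vortexing, ending at 1 to 2 mg/mL of beads.

For a quick test, sonicate some existing beads and leave them overnight in PBS with and without Tween and BSA. If the additives preserve the singlets, changing buffer should be enough. Clumps that survive sonication are probably crosslinked and need a fresh coupling.

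If reversible clumping persists, store in 10 mM phosphate with the same additives and no saline, and sonicate briefly before use.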